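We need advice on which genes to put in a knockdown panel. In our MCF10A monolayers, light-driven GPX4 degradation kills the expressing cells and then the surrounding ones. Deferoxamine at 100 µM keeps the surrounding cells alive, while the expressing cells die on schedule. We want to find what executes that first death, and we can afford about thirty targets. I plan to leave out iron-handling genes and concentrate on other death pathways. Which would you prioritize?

The natural first move is to confirm the result with longer deferoxamine pretreatment and then drop the iron genes. However, this drug enters cells poorly, and even hours of exposure can leave acutely triggered cells unprotected while blocking spread. Your panel could exclude the very mechanism you want.

Before ordering, compare 100 µM 2,2′-bipyridyl, which is membrane-permeable, with 100 µM deferoxamine and 0.1% DMSO. Experience differs among labs and the evidence is modest, so you need this check in MCF10A itself. Begin treatment around 30–60 minutes before light and continue throughout. Locate expressing cells while their tag is still visible, then compare areas under their death curves, keeping neighbors separate.

Check bipyridyl toxicity without light, phototoxicity without the degron, and GPX4 loss during chelation. Include 3–5 µM ferrostatin-1 from the outset, as bipyridyl is not iron-specific.

If bipyridyl and ferrostatin-1 both rescue the expressing cells, prioritize iron-handling and lipid peroxidation genes. If neither does and the controls are sound, other pathways deserve the slots.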